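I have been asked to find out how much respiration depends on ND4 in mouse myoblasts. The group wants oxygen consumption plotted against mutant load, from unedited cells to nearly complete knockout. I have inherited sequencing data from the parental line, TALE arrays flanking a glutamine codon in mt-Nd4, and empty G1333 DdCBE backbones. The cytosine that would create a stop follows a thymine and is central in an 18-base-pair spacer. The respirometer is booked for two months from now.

My curve needs high mutant loads and otherwise clean genomes, so it depends on how I build the editor. If I assign the halves by convenience, editing may stay too low to affect respiration, and I could wrongly call ND4 dispensable.

A glutamine stop edits the coding strand, which here is the light strand. G1333-C belongs on the TALE recognizing the other strand, so I will put it on the heavy-strand TALE and give the light-strand TALE G1333-N. Support for light-strand targets is thin, so I will also transfect the reverse arrangement and sequence sorted cells a week later.

Stray mutations could lower oxygen consumption too. I will sequence whole mitochondrial genomes, avoid pairs with off-target sites above 5%, and divide average non-target cytosine-to-thymine frequency by the parental average. If that is well above one, I will lower expression using a 3′ hammerhead ribozyme, T2A linkage or both, then recheck the stop's frequency.

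Successive rounds will supply my range of loads. I should budget at least four, and sequence each population that goes into the respirometer.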